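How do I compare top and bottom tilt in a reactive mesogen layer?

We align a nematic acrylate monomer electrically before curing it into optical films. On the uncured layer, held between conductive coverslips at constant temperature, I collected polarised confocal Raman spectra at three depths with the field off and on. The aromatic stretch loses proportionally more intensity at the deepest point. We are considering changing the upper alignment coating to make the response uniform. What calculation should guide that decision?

Most people would start by ranking the depths by their aromatic off/on ratios, assuming that optical losses divide out. They do not, because tilting the monomer changes its refractive index. The focal volume shifts and spreads, and the signal lost varies with both depth and voltage. You might replace a good coating over a mainly optical effect.

First find a monomer band that ignores orientation. Turn the laser polarisation on a uniformly aligned, untwisted sample, and look for a peak that stays level while the aromatic stretch rises and falls. In 5CB this is 625 cm⁻¹, but support for the approach comes from that one material, so test your own candidate.

Call that peak N and the aromatic stretch S. With polarisation along the rubbing, work out R = (S_off/N_off)/(S_on/N_on) at all three depths, carrying through the noise in N. Consider a new coating only if R still differs. Agreement means no difference is resolved, although a thin pinned layer remains possible. If no band passes the test, your raw ratios cannot establish unequal tilt.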